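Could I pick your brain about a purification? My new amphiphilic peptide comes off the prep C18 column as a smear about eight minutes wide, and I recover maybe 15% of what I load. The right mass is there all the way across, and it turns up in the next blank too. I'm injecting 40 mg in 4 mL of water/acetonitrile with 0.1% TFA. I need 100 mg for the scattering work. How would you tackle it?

Your peptide is most likely aggregating and sticking to the C18, which would explain the smear, losses and carryover. I'd switch to a 300 Å C4 column at 50 to 60 °C, if its rating allows.

- Disaggregate the crude in HFIP in a fume hood, evaporate, then dissolve in a little DMSO. Dilute just before injection as far as solubility allows, and spin it.
- Load 10 mg initially, since concentration encourages aggregation.
- Use 1:1 acetonitrile/isopropanol with 0.1% TFA as solvent B, at about 1% per minute, watching the pressure.

Scout analytically first, changing one thing at a time. If a tenfold smaller load sharpens the peak, suspect overload or aggregation. If less acetonitrile in the sample fixes it, your injection solvent was too strong. Improvement with heat or C4 points to sticking or aggregation.

For an acidic peptide, try 10 mM ammonium bicarbonate near pH 8 on a compatible column, since TFA removes its charge. If chromatography still fails, repeated precipitation and washing may give adequate purity.

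Wash your C18 with warm 80% isopropanol and collect the washings, as they may contain much of the missing peptide. Once a trial run recovers well, budget 300 to 400 mg of crude for your 100 mg, depending on its purity.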